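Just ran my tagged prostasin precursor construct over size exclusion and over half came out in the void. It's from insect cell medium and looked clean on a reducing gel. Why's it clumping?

My best bet is that the molecules are joined by incorrect disulfides, which a reducing gel would hide. Prostasin has an unpaired surface cysteine, and removing or replacing the native propeptide can leave a second one without its partner. Run the void and monomer fractions with and without reductant, adding 20 mM iodoacetamide to the nonreduced samples before the SDS.

A ladder or smear that collapses to one band on reduction confirms it. The lasting fix is to change the unpaired cysteines to serine or alanine, using the published crystallography constructs as a guide and keeping the propeptide disulfide if both partners are present. Harvesting earlier, around 48 to 60 hours if you use baculovirus, also limits misfolded protein released by dying cells. Avoid DTT in the prep, since the native disulfides are essential.

If the void material runs as a monomer without reductant, check where your construct ends. The native C terminus is a hydrophobic GPI anchor signal, and retaining it can make the protein cluster or travel with membrane fragments. If it is there, truncate before it and move any C-terminal tag accordingly.

If the construct is sound, suspect handling, particularly concentration, freezing or a long wait in elution buffer. Run fresh, unconcentrated eluate in 25 mM HEPES at pH 7.5, 300 mM NaCl and 5% glycerol. For a His tag, add 1 mM EDTA after elution, because leached nickel can bridge tags. Should aggregation persist, try a different tag position or secretion from HEK293 cells.

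Meanwhile, keep the monomer peak and reinject a little after a night at 4 °C. If it stays monomeric and activates normally, the aggregate probably formed during expression, and simply growing two or three times as much may be your quickest route. I wouldn't spend time trying to rescue the void fraction.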